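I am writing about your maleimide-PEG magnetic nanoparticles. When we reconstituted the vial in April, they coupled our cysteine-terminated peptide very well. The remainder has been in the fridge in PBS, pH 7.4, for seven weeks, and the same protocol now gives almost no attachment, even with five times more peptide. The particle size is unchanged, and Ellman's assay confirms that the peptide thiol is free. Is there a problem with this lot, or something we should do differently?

The most likely cause is hydrolysis of the maleimide groups during storage, and your good result in April suggests that the lot was sound. In water at pH 7.4, maleimide gradually opens to a form that no longer reacts with thiols, and seven weeks can remove most of the activity even in the fridge. This leaves the particle size unchanged and explains why extra peptide does not help.

Unfortunately, the remaining particles cannot practically be reactivated, so you will need a fresh vial. Keep it dry at the recommended temperature, let it reach room temperature before opening, and reconstitute immediately before use. Couple at pH 6.5 to 7.2 in degassed, thiol-free buffer for about two hours at room temperature, then quench with cysteine and wash.

If one vial is more than you need, the simplest approach is to conjugate it all at once and refrigerate the peptide-coated particles, which keep much better. Alternatively, divide the powder while dry. Avoid freezing the suspension, which can aggregate magnetic particles.

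To confirm the cause, incubate old and fresh particles with a small, known amount of cysteine, remove them, and run Ellman's assay on the supernatants. The old particles should consume very little. If a fresh vial also fails, please send us the lot number.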